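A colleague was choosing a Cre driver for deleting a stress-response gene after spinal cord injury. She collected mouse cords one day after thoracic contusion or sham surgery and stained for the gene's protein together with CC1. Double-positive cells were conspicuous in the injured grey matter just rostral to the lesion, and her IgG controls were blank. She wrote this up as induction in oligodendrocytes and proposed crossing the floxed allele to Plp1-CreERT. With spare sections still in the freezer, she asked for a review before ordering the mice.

The order should wait, because the protein may be in neurons, which this cross is not designed to target. By 24 hours after contusion, grey matter neurons near the lesion can become CC1-positive. The antibody still works in sham grey matter and injured white matter, so both can look reassuring. Blank IgG controls do not reveal which cells CC1 binds.

She should use the spare sections as follows.

1. Score grey and white matter separately, matching distance from the epicenter across animals.
2. Stain for CC1, the protein and NeuN. Compare CC1 and NeuN overlap cell by cell in injured and sham cords to estimate f, the fraction of CC1-positive cells that are neurons.
3. Look for large cell bodies with large, pale nuclei. These suggest neurons even without NeuN, which injury can weaken.
4. Accept a grey matter cell as an oligodendrocyte only if it has nuclear SOX10 as well as CC1. The choice of driver depends most on this step.
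5. Recalculate positivity in each mouse, separately for confirmed oligodendrocytes and neurons, and see whether the induction survives.

Her present rate equals f × N + (1 − f) × O, where N and O are the positive rates in CC1-labelled neurons and true oligodendrocytes. It can rise while O stays constant.

If confirmed oligodendrocytes show induction, the cross has a sound rationale. If only neurons do, she should consider a neuronal driver. White matter offers a more reliable test of oligodendrocyte expression, although it cannot identify her grey matter cells.

The evidence for neuronal CC1 labelling is limited and qualitative, so she must measure f in her own tissue. Meanwhile, the proposal should place the protein in grey matter cells of unresolved identity that may be neurons.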